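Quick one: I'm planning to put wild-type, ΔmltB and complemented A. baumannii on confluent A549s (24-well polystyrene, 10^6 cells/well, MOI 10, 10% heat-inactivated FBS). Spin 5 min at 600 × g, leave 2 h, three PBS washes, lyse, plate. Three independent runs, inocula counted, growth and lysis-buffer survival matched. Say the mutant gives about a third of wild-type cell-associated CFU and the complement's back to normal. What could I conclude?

I'll go through what each step might do besides its job. The lysis buffer could kill a cell-wall mutant, but you've matched survival. The serum could too, but heat inactivation disables complement. PBS is isotonic and the spin is gentle for bacteria, though it does force contact, so I'm measuring retention more than the ability to reach cells.

That leaves the polystyrene, which A. baumannii binds well. Could I be seeing a plastic-binding difference? For that to explain everything, at least two-thirds of the wild-type count would have to come from plastic. Yet a confluent monolayer covers the floor, the spin drives bacteria onto that monolayer, serum proteins coat the walls, and two hours allows little biofilm to form. I'd expect a minor contribution, provided the monolayers still look intact after washing. A cell-free well would overstate it, because it exposes the whole floor.

I also wonder about internalised bacteria, since lysis releases those too. Uptake by A549 cells is usually a small fraction of the total at this stage, so it is unlikely to account for a threefold difference.

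I'd conclude that losing mltB reduces association with A549 cells about threefold under these conditions, and that complementation ties the defect to that gene. It most likely reflects weaker attachment. It wouldn't show that MltB is itself an adhesin, since a wall-remodelling enzyme more probably acts indirectly through the envelope or its surface structures.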